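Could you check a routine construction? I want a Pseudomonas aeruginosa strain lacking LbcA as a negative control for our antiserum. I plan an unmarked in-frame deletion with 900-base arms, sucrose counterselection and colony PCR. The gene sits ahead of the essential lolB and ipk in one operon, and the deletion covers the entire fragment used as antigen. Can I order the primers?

The usual concern would be a leftover peptide reacting on the blot, but you are removing the whole antigen. I am more interested in your assumption that this edit does only one thing. Functions often share material, so removing one can remove another, with the first taking the blame. In phospholipase D1, an alanine meant only to prevent phosphorylation reportedly abolishes resting activity as well, for reasons nobody knows.

Your deleted DNA might likewise help to express lolB and ipk. If so, the mutants would die, leaving you with wild-type colonies, no control, and a false impression that LbcA is essential.

Change the design first, because staying in frame is no guarantee here. The evidence is thin, but this locus resists in-frame deletion and tolerates an aacC1 gentamicin cassette only when it runs with the operon, perhaps because its promoter drives the downstream genes. Order primers for that orientation, with the cassette's promoter and no terminator, and keep lolB's ribosome-binding site and start codon. Add gentamicin to the sucrose plates, confirm loss of the vector and lbcA, and never excise the cassette.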